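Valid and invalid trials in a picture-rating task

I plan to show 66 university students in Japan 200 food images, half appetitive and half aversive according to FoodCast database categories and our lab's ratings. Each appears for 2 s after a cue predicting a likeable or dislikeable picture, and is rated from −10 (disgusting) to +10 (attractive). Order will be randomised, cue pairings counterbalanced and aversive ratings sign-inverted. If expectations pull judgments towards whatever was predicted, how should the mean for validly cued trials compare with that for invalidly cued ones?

Take the two kinds of picture separately. An appetitive image is pulled towards the attractive end by a valid cue and towards the disgusting end by an invalid one, so it scores higher on valid trials. An aversive image is rated more negatively after a valid cue than after an invalid one. Once you invert its sign, it too scores higher on valid trials.

For illustration, suppose that the images would ordinarily receive +5 and −5, and that a cue shifts ratings by one point. Valid trials give +6 and −6, which average 6 after inversion. Invalid trials give +4 and −4, which average 4.

You might wonder whether students in Japan will agree with the database's categories, since food preferences vary between cultures. Your lab's ratings already help with that, and counterbalancing puts any disputed image into both conditions. Even if a student likes a nominally aversive food, the dislikeable cue still lowers its rating relative to the likeable cue, so the inverted difference keeps the same direction. Such disagreements would lower both means and add some variability without reversing the comparison.

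If expectations pull judgments towards the prediction, the mean should be higher for validly cued trials than for invalidly cued ones.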